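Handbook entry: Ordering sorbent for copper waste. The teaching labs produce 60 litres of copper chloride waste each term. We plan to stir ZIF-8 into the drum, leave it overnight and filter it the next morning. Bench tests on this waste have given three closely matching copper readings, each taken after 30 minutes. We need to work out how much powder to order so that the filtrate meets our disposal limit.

1. Hold the order until you have overnight data. ZIF-8 can capture copper and then release some as its framework changes, even in excess. Uptake may settle 20–25% below a repeatable half-hour value, so the drum could fail the limit.
2. Repeat the bench test, filtering samples at 5 and 10 minutes, about every 15 minutes to two hours, and at 6 and 24 hours. Laboratories differ on this behaviour, so check your own waste.
3. Plot dissolved copper against time. A climb after the minimum, beyond replicate scatter, reveals release.
4. Calculate q = (C₀ − C)V/m from starting concentration C₀, settled concentration C, volume V and initial powder mass m. Use several successive late readings that agree, because the drum stands overnight.
5. Estimate the order as (C₀ − target concentration) × drum volume/q. Losing a quarter of the uptake means roughly a third more powder.
6. Test that dose overnight on the bench, since uptake changes with dose. Analyse the drum's filtrate before disposal.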